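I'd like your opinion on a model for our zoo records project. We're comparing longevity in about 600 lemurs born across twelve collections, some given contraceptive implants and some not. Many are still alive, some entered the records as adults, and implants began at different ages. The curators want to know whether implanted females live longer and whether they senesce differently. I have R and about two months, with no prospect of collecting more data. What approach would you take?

I'd use a Cox model on females only, with age as the time scale, delayed entry and implant status as a time-varying covariate. Each female enters at her age when records begin, counts as unexposed until her first implant, and is censored if alive or lost at last contact. Comparing ever with never implanted would credit implants with the years survived before receiving one.

Build the intervals with tmerge in the survival package, then fit coxph with Surv(start, stop, death). Stratify by species, adjust for birth year and prior breeding, and include collection as a random effect. Start follow-up at sexual maturity at the earliest, and join records across transfers.

For senescence, fit Gompertz models to the same intervals in flexsurv, letting implant status affect the level and then also the slope. Count deaths first, because with only a few dozen among implanted females, the slope comparison will be imprecise. Level and slope also compensate for each other in the fit, so report both with intervals and treat even a significant slope difference as exploratory without independent data. BaSTA is an alternative if many birth dates are unknown, though it is less suited to changing exposure.

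Spend the first three weeks cleaning dates and asking curators why animals were implanted, since selection by health or breeding value could explain any association. As a check, compare females by implant status at a fixed age, such as eight, and follow them from there. That also gives the curators survival curves they can easily read.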